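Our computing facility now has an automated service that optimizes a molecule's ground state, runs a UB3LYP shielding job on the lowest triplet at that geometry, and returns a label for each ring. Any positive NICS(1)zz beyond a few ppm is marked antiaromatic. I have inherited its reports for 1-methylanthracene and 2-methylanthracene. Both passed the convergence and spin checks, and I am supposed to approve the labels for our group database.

Neither check tests what worries me. A converged UB3LYP triplet with ⟨S²⟩ near 2 can still give NICS(1)zz values some 10–30 ppm above full π-space CASSCF in acenes this small. That exceeds the service's whole window for nonaromatic rings, so its terminal-ring labels could be wrong. Here is my plan.

1. I will replace the shielding stage with state-optimized CASSCF-GIAO, which accounts for nondynamic correlation. This is the change that counts. The stored geometries can go straight into Dalton, with a (14,14) π active space and 6-311G(d).

2. I will verify each triplet by symmetry and main configurations, as the CASSCF energy order can mislead.

3. I will place a probe 1 Å over every ring center, align z with the ring normal, and record NICS(1)zz = −σzz. Taking only the orbital term keeps these entries comparable with ground-state ones, such as benzene at about −27 ppm.

4. I will enter distinctly negative rings as aromatic, distinctly positive ones as antiaromatic, and those within a few ppm of zero as nonaromatic.

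5. I will test each nonaromatic entry against isotropic NICS(0) and NICS(1), which should both be small. NICS(0)zz can remain very positive there, so it gets no vote. For close calls, I will plot isotropic shielding and look for the deshielded center and weak, outwardly shifted bond shielding that mark strong antiaromaticity.

6. For jobs where CASSCF costs too much, I will ask the facility to pair UB3LYP-GIAO with UHF-GIAO on identical coordinates and basis functions. UHF generally leans toward aromaticity. Matching labels can pass, while modest values of opposite sign should be stored together as "probably nonaromatic." The true value need not lie between them. A lone UB3LYP result around +10 ppm should never trigger an antiaromatic label.

Building a constant offset into the script would be easier, but unjustified. The evidence is narrow, and the error may shrink in larger molecules. Saving both results wherever we can run CASSCF will let us check that for our own compounds.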